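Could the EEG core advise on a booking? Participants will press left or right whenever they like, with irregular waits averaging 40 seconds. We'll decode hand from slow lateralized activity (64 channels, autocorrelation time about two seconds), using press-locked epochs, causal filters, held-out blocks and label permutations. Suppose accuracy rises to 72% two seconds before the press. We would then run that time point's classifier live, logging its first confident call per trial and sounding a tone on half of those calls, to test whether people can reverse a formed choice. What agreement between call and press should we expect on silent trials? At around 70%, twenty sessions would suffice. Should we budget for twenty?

Five seconds into a typical trial, the participant is waiting and may have chosen nothing. Slow lateralized activity nevertheless drifts, and the live classifier is already judging it. With an autocorrelation time near two seconds, a 40-second wait supplies on the order of ten to twenty effectively separate opportunities for a confident call. Only the last one or two resemble the moment on which the classifier was trained.

The 72% figure applies to samples selected by knowing that a press followed two seconds later. The live system lacks that knowledge, and a left-versus-right classifier has never been taught to report that no movement is coming. If each of nineteen earlier opportunities had a 10% chance of crossing threshold, about 86% of trials would trigger prematurely. With those calls at chance and the rest at 72%, agreement would be about 53%. These numbers are illustrative, and a lasting hand preference could make early calls informative, but the press-locked result does not establish that. A higher threshold helps only if true preparation stands out from background drift, and it also reduces the number of calls.

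Causal filters exclude leakage from the movement itself, while held-out blocks and permutations guard against overfitting. The 72% can thus be entirely real and still fail to transfer. The consequence extends beyond statistical power, because a tone delivered twenty seconds before a press may reach someone with no formed choice to reverse.

The relevant figure can be obtained from the initial decoding recordings. Replay held-out blocks continuously from each trial's start through the exact live rule, with the threshold chosen on training data, and record the first call's agreement and lead time. If agreement is near 70% and enough calls fall shortly before the press, book twenty sessions. If calls are timely but less accurate, recalculate the number. If they are mostly early, redesign the trigger, since extra sessions would not repair the interpretation.

Until that replay, expect agreement nearer 50% than 70%, and leave the twenty sessions uncommitted.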